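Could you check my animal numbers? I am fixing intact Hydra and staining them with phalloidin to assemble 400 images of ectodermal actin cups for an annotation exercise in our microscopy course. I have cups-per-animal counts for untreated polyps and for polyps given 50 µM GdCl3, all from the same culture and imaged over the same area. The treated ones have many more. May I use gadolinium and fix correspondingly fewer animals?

Phalloidin counts arise from how often cups form and how long each persists. They can therefore mislead when someone needs completed vesicles: in intact Hydra, 50 µM GdCl3 markedly raises cups without detectably raising dextran-filled macropinosomes after a 20-minute pulse. Your images are of the cups themselves, however, and you counted that very stage in the preparation you will use. Go ahead with fewer animals. Divide 400 by your mean cups per treated animal, round up, and add your usual allowance for damaged mounts. You do not need a dextran pilot.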